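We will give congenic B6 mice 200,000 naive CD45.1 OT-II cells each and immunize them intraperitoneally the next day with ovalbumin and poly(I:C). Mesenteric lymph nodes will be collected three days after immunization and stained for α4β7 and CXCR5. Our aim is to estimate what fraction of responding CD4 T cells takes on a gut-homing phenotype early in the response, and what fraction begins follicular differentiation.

The planned transfer will inflate the gut-homing estimate. Competition for dendritic cells might be expected to limit division and lower α4β7, but 50,000–200,000 cells give a higher day 3 fraction than 5,000 do.

We will therefore immunize recipients of 5,000, 50,000 and 200,000 cells identically and harvest nodes on days 3 and 5. Day 3 is essential because the bias is gone by day 5. Blood cannot substitute, since low-dose recipients have too few circulating cells that early.

For each marker and day, we will calculate the high-dose percentage minus the 5,000-cell percentage, with a confidence interval. We expect a positive α4β7 difference that shrinks toward zero, and no detectable CXCR5 difference. Before attributing anything to exit from the node, we will divide donor cells per gram of blood by donor cells in the nodes for each subset. This ratio should be similar across doses.

The main estimate will come from the smallest dose giving enough events. Early α4β7 values from larger transfers will be labeled dose-dependent.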